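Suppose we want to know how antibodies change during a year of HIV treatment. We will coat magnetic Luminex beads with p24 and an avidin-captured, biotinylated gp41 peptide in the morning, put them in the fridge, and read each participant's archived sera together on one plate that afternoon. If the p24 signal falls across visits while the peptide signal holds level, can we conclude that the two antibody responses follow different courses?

A bead's fluorescence depends on both the antibody in the serum and the condition of the bead when it is assayed. Within the assay's linear range, we can write the background-subtracted signal as S = k × A, where A is the antibody level and k is the responsiveness of that antigen's beads.

For two visits, it follows that S₂/S₁ = (k₂/k₁) × (A₂/A₁). The signal ratio therefore equals the antibody ratio whenever k stays the same.

That condition can fail when coated beads spend weeks at 4°C between assays. Then k can rise for one antigen and fall for another, especially with biotinylated antigens, so a common correction factor cannot cancel it. Such a schedule would justify trying single-use frozen aliquots.

Here, however, only the blood draws are months apart. All of a participant's sera meet the same hours-old beads on the same plate, so k₂/k₁ = 1 for each antigen.

Refrigerate the beads until the afternoon, apply the usual replicate and range checks, and read the diverging signals as a real difference in antibody binding.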